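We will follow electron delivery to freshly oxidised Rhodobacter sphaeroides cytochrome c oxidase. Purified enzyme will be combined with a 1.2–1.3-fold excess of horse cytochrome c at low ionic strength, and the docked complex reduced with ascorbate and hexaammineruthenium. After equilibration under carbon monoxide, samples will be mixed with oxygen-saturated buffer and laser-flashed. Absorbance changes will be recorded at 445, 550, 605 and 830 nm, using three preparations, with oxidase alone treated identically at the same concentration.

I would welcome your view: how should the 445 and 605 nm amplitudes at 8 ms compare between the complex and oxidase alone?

The straightforward expectation is that both amplitudes will be smaller in the complex. Oxidase alone uses its four electrons to reduce oxygen and is largely oxidised by 8 ms, giving nearly the full absorbance decrease at 445 and 605 nm. Docked, reduced cytochrome c supplies a fifth electron through CuA, partly re-reducing heme a and restoring absorbance at both wavelengths.

This reading could be undone if docking itself changed the heme spectra enough to mimic reduction. However, cytochrome c binds at the surface of subunit II, away from the buried oxidase hemes, and binding perturbations are small beside redox changes. The proteins are also docked before the flash, so any constant offset drops out of the amplitude. Only a redox-dependent part would remain, and it would have to amount to tens of percent of the 605 nm signal to compete, which is implausible. The 550 nm trace will independently show cytochrome c oxidation and allow its small contribution at 445 nm to be subtracted.

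Heme a supplies roughly 80% of the redox change at 605 nm but only a third to a half at 445 nm. As a rough illustration, re-reducing half of it would shrink the amplitudes by 40% and 20%, respectively.

The expectation therefore holds. The complex should show smaller decreases at both wavelengths, with the greater proportional loss at 605 nm, reflecting electron delivery to heme a.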